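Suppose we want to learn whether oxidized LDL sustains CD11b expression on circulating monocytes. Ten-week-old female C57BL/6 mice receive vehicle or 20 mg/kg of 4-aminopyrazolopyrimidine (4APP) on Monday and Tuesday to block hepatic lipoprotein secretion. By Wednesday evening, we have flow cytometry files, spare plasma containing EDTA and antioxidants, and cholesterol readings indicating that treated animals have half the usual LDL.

Monocytes encounter an amount of oxidized material per mL, which factors as:

oxidized LDL/mL ≈ (LDL/mL) × (oxidation/LDL).

Dividing by vehicle values gives T ≈ L × R. Cholesterol estimates L = 0.5, so concluding that T = 0.5 assumes R = 1. But oxidation continues, and limited evidence puts R near 2, giving T ≈ 1. Exposure may be unchanged.

Therefore, measure T itself by probing equal plasma volumes with the oxidized-phospholipid antibody E06. Unless T falls beyond assay and vehicle variation, reduce R too, using Nox2 oxidase knockouts with their own vehicle controls.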